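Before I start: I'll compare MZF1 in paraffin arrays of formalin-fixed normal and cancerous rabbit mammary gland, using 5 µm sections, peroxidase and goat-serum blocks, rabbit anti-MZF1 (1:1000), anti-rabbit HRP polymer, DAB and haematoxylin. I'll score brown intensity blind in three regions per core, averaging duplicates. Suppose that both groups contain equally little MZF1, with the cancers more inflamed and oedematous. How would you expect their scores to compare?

I'd expect the cancers to score higher, even though they contain no more MZF1. What stops me is the rabbit primary on rabbit tissue. Your anti-rabbit polymer will also recognise the animal's own IgG, and plenty of that remains detectable after formalin fixation. Would the blocks deal with it? No, one quenches peroxidase and the other reduces nonspecific sticking, while this is the secondary binding its proper target.

Could the background at least be equal in both groups? That's unlikely, because inflamed, oedematous tissue holds more leaked plasma IgG and often more plasma cells. With so little MZF1 present, that could supply most of the brown, especially in stroma, vessels and damaged cells. Blinding and averaging would simply record the difference faithfully.

I'd run adjacent sections of both groups without primary, where I'd expect much the same pattern. For the real comparison, switch to a validated primary from another species with a secondary adsorbed against rabbit IgG, or use a directly labelled primary, and score epithelial nuclei.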